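When does a blank result mean that nothing is there? Delete the usual route by which Bacillus subtilis assimilates ammonium, and standard minimal agar may yield no mutants that bypass it. A bypass exists, but it needs far more ammonium than a recipe written for the efficient native pathway supplies.

Or take a stain that detects the protein LRRK2 in human immune cells. Normal mouse cells can appear as empty as those with the gene deleted, probably because mice make less of it. Each method suits the strong performer and turns "less" into "none".

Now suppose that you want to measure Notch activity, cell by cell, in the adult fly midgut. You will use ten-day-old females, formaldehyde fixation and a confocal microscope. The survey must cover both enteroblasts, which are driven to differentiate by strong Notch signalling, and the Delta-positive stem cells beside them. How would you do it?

You again have unequal performers facing one test. Enteroblasts are your native pathway and your human cells, while stem cells are your bypass and your mouse cells. Reach for the customary reporter, Su(H)GBE-lacZ, and you will declare the stem cells silent. Adding more input, as the microbiologist can, would destroy the baseline you came to measure.

You need a particular fact about flies: these stem cells have low Notch activity, and E(spl)mβ-lacZ detects it, together with much brighter enteroblasts. Use that line, tell the cells apart by Delta, and keep intensities as continuous values above reporter-free background. Then knock down Notch in adults by RNAi and confirm that the faint stem cell signal goes away.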